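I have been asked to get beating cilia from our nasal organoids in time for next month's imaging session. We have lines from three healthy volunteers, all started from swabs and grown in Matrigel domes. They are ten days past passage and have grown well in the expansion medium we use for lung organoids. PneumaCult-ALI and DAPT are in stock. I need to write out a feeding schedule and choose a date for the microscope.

The step to protect is four days without growth factors before differentiation. Nasal organoids, unlike lung ones, mostly expand as solid balls. Their cilia form facing inward and probably need a cavity, so a direct switch could leave me almost nothing to film.

Today, day 0, I will photograph the domes and change to Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. All inhibitors stay out, including DAPT. I will refresh this on day 2.

On day 4, I want to see more hollow organoids and larger lumens. Then I will start complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, plus 10 µM DAPT, feeding every other day.

Beating should appear on days 10–14, so I will book day 14, inspect luminal edges at about 400× and score the fraction of all organoids that beat. Acetylated tubulin staining will confirm cilia.

Support for the pretreatment is qualitative, and other labs' results are mixed. I will switch one well per volunteer directly to see whether it helps here.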